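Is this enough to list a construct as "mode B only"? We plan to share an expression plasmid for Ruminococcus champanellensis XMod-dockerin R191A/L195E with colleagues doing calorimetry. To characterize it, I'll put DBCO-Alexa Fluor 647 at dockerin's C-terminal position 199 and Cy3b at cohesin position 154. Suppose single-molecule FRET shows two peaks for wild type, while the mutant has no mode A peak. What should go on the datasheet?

Best answer: Don't write "mode B only". Expect about two thirds of this mutant's complexes to bind in mode A in dye-free pulling, only modestly below wild type. Your acceptor label selectively disfavors that mode in the mutant, despite its terminal position. Wild type keeps both peaks with the same label, so that control won't warn you.

Measure the mutant itself, labeled and unlabeled, by atomic force microscopy. Tether the partners site-specifically, pull at 400 nm/s, and keep traces in which a ddFLN4 marker unfolds on each partner. Then calculate:

Mode A fraction = (high-force ruptures + low-force ruptures after XMod unfolding) / all accepted ruptures.

Include wild type to show that you can detect mode A. Using one readout for both mutant samples isolates what the label does. Get as close as you can to your colleagues' buffer and binding time, since fractions after a 200 ms contact may differ from those at equilibrium in solution.

For now, write "no mode A peak with these FRET labels; retains mode A in dye-free pulling".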